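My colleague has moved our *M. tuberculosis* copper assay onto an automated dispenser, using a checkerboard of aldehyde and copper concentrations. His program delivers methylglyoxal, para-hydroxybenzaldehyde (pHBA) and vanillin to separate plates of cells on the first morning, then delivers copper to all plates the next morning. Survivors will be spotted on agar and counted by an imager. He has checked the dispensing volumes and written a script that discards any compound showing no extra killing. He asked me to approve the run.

The checkerboard varies both doses but fixes the interval between them, and that interval can decide the direction of the result. His program suits pHBA, which sensitizes when given 24 hours before copper. Methylglyoxal sensitizes when delivered with copper, and after pretreatment he should expect more survivors than with copper alone. The script could therefore discard a real sensitizer. Dispensing everything together would endanger pHBA, which then appears protective. Both seem to impair copper binding by MymT, so even a common target cannot predict timing. Vanillin's schedule must be tested too.

I would approve this revision:

1. Prepare two plates per compound on day −1, with about 200 µL per well of washed, declumped cells at OD580 0.08 in Sauton's medium.
2. Dispense aldehyde into the first plate immediately. Use sublethal ranges, including 1.2 mM for pHBA.
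3. On day 0, dispense a CuSO4 series around 30 µM into both plates, adding aldehyde to the second in the same pass. Dilute methylglyoxal freshly each day.
4. Reserve untreated, copper-only and aldehyde-only wells on every plate, so that controls spend equal time in minimal medium.
5. After 10 days at 37°C, spot dilutions from undiluted to about 10⁻⁶ to capture both increased and decreased survival.
6. For each dose pair and schedule, compute I = log10(combination/aldehyde only) − log10(copper only/untreated). Negative values show sensitization and positive values show protection. Treat counts below detection as bounds, and never average across schedules.
7. Accept a result only where aldehyde alone leaves counts unchanged, copper alone leaves countable survivors, and the sign repeats independently. Report its schedule, and discard a compound only after both schedules fail.

The expected pattern rests on two aldehydes in one virulent laboratory strain background in culture. Neither the size of protection nor the lead time methylglyoxal needs to produce it is established. His paired plates will show whether it occurs under our conditions.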